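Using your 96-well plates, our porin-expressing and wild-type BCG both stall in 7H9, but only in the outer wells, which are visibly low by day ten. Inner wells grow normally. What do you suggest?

This is almost certainly evaporation. The outer wells lose water fastest, which concentrates the medium enough to stall BCG over a long incubation. Both strains are affected and the inner wells grow normally, so there is no reason to suspect the porin.

For the next run, I would do the following:

1. Use only the inner 60 wells for cultures and blanks, and fill the 36 perimeter wells with 200 to 250 µL of sterile water or PBS. Top these up if they drop.
2. Use 200 µL per culture well, since smaller volumes suffer proportionally more.
3. Keep the lidded plates in a closed plastic box or zip bag with a towel dampened with sterile water. Leave plenty of air inside, and change the towel at readings to discourage mould.
4. Fill the incubator's water tray, if it has one, and keep the plates away from the fan and door.
5. Keep readings brief, and spread each strain's replicates across the plate so that any remaining gradient cannot pass for a strain difference.

To check the fix, weigh a filled plate on day zero and every few days, and measure the volume in a few medium-only wells at day ten. Compare the corners of the inner block, such as B2 and G11, with the centre. A loss of around 5% or less is generally tolerable.

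If those wells still dry down, or you need all 96, try plates with a fillable moat, or an optically clear, gas-permeable seal. Breathable seals still lose water, so keep the humid box, and compare growth against a lidded plate first. For just a few conditions, 5 to 10 mL cultures in screw-cap bottles are a dependable fallback.

You can probably keep the inner-well data from this run, provided the second ring matches the centre in volume and growth. Exclude the whole perimeter, since topping it up now will not restore comparable growth curves.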